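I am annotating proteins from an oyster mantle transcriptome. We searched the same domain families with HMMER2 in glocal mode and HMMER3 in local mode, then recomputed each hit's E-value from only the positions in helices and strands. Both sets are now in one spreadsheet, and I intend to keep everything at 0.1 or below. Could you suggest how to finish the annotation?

Give each program its own cutoff. After this rescoring, reported wrong-superfamily hits look more significant under HMMER3: expect roughly four-fifths to pass 0.1, against half under HMMER2. Run proteins of known superfamily through both pipelines. For each, sort the wrong-superfamily hits by rescored E-value and find the value that admits your tolerated fraction, such as 1%. Apply those two cutoffs to the oyster hits. HMMER3's will probably be 100 to 1,000 times stricter, but evidence for that range is limited, so let your own calibration decide.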